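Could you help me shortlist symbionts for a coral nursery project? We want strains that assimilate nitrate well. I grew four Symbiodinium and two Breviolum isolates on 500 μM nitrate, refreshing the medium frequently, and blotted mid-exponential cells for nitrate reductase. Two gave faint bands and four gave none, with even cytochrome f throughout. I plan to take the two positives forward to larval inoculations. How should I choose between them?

Keep all six for now. Nitrate-replete symbionts often give faint or empty lanes while assimilating nitrate, so your screen could discard the best candidate.

First, repeat it under conditions that make the enzyme accumulate. Starve at least three cultures per isolate of nitrogen for four days, sampling before and afterwards. Split each among 500 μM nitrate alone, 500 μM ammonium and nitrogen-free medium, at about 150 μmol photons per square metre per second. Collect after three and six hours and process immediately. This schedule has little testing across strains, so adjust it until each has a low baseline and a repeatable rise.

Next, measure the background-corrected 110 kDa band relative to cytochrome f, with purified plant enzyme and an induced extract on every gel. If an isolate stays blank, examine induction, extraction and antibody recognition.

Finally, base the shortlist on incorporation of nitrogen-15 from labelled nitrate, ideally at nursery concentrations. Antibodies also detect inactive enzyme, so even the brightest induced band cannot identify your best assimilator.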